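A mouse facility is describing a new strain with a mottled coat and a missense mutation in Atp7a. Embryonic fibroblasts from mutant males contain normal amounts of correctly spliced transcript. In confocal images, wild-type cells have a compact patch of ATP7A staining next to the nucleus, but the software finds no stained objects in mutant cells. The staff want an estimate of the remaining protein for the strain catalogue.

Entering "no protein" could mislabel a strain that makes a full complement of ATP7A. The reason lies in how the image is produced.

Suppose N molecules occupy n voxels, and each contributes brightness k. Their average signal is kN/n. The software counts them only when this exceeds a threshold T set by background noise, so detection requires N > nT/k.

The least detectable amount thus rises in proportion to the volume occupied. Protein confined to the Golgi clears the threshold, while an identical amount distributed across the cell may not. Finding no objects cannot tell us N unless we know n.

Lysis removes n from the problem. Run a Western blot with mutant, wild-type and Atp7a-deleted cells, keeping exposure in the linear range. Divide each background-corrected band by its loading control, then divide the mutant value by the wild-type value. A ratio near one indicates failed Golgi concentration, while a clearly low ratio suggests instability.

Normal RNA makes mislocalisation the first suspicion. That expectation comes from a small number of human lines, so let the mouse blot determine the catalogue entry.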